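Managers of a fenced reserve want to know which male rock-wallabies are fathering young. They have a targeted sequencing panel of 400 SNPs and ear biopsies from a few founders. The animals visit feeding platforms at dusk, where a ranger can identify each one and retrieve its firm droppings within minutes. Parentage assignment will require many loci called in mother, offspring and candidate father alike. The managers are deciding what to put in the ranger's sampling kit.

Start from how a dropping forms. Digested plants are compacted, and the gut lining leaves cells on the outside as the mass passes. The wallaby DNA is thus concentrated in a film around unwanted material, and its recovery governs the missing fraction, m.

If failures are independent, a trio shares 400 × (1 − m)³ called loci. Losing half per animal leaves only 50, and shavings from frozen pellets can do worse than that. Rinsing off the fresh film loses far fewer, probably because it samples the entire exterior and leaves most inhibitors behind.

The ranger therefore needs wide tubes preloaded with the extraction kit's initial volume of lysis buffer. Each dropping goes in immediately, is shaken while kept intact, and comes out again. Without shaking, most of the benefit disappears. The wash is frozen straight away at −20°C and enters the kit's first step within a month.

This is not established for rock-wallabies, so begin with the founders, comparing washes with biopsies for both m and genotype agreement.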